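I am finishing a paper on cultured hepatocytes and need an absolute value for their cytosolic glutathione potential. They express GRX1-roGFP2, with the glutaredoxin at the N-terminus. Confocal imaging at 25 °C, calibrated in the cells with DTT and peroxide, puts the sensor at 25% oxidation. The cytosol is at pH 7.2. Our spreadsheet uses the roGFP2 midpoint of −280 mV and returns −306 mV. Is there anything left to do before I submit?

Submitting −306 mV would probably make your cells look about 10 mV too oxidizing. The spreadsheet uses the midpoint of free roGFP2. Although catalysis cannot shift an equilibrium, attaching GRX1 changes the sensor protein itself, and this fusion's midpoint is nearer −290 mV.

The evidence for that value is limited and the mechanism is unproven, so check it if you can.

1. Equilibrate purified free and fused sensors side by side for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0 and 25 °C.
2. Assign each mixture E = −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.
3. Determine fractional oxidation, OxD, using endpoints measured in vitro, and fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Treat a reproducible gap between the curves as real.
4. Recalculate with the fusion's midpoint, or with −290 mV if titration is impractical.

The latter gives −290 + 12.85 ln(0.25/0.75) − 59.16 × 0.2, or about −316 mV. State the midpoint and pH in the paper. Differences between treatments measured with this construct stay the same.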